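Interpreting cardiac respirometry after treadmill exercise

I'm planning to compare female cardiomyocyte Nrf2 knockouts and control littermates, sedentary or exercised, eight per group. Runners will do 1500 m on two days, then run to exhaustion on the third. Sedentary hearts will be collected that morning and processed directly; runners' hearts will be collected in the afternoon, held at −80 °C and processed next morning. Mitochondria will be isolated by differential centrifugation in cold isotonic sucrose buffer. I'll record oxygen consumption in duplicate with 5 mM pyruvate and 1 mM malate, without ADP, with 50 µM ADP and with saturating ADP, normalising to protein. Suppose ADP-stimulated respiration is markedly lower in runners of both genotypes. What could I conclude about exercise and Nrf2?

Let's draw the two paths: every sedentary heart is fresh, and every runner's heart is frozen and thawed. Ice damages both mitochondrial membranes, and isotonic sucrose afterwards cannot repair them.

Could isolation itself release cytochrome c unevenly? Careful preparations lose roughly 10–15% of respiration this way, and group differences should be smaller. Freezing is much harsher: cytochrome c escapes, matrix NAD and other cofactors leak out, and the inner membrane stops holding a proton gradient. Pyruvate and malate oxidation needs those cofactors, however much ADP we supply.

Now we compare rough sizes. Fresh cardiac mitochondria respond to saturating ADP by five- to tenfold, whereas frozen ones may barely respond. Acute exercise might change capacity by tens of percent. Protein normalisation won't help, because broken mitochondria still contribute protein. Morning versus afternoon collection is also confounded, but probably matters far less.

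So we would read the lower respiration as freezing damage, and conclude nothing about exercise or its dependence on Nrf2. Only the fresh sedentary genotype comparison stands. We should process all hearts fresh at matched times, checking respiratory control and cytochrome c response. Splitting a sedentary heart into fresh and frozen halves would demonstrate the artefact; adding cytochrome c alone will not rescue it.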